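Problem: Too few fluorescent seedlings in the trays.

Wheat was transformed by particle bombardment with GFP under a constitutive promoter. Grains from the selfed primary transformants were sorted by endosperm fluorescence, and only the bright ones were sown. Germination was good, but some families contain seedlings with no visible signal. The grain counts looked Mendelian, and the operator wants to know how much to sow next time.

Likely cause: Endosperm and embryo normally inherit the same inserts, but the embryo may fail to express them, even from a constitutive promoter. Expect roughly a tenth fewer expressing seedlings than bright grains overall. Many families lose almost none and a few lose all. A 3:1 endosperm ratio does not tell you which kind you have.

Remedy: Measure the loss in each event before resowing.

1. Halve a sample of grains, including dark ones. Score each endosperm, germinate its embryo half and score the seedling.
2. Tally grains as positive in both tissues (a), endosperm only (b), seedling only (c) or neither (d).
3. Expect N × a/(a+b) expressing seedlings from N bright grains, and sow accordingly.
4. Keep several independent events, because extra sowing cannot rescue one whose seedlings never express.
5. Choose plants by their own fluorescence, and check their progeny too. PCR will show whether dark seedlings still carry the transgene.

The one-tenth figure rests on a single cultivar and construct, so give your own tallies priority.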